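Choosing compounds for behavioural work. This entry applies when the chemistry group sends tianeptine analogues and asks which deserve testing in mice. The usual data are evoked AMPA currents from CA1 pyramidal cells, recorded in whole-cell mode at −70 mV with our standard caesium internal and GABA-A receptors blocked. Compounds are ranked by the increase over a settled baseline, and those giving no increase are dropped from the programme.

1. Retest with 100 µM pipette spermine before dropping anything. Polyamine washout can more than double EPSCs, masking enhancement by tianeptine and δ agonists, which apparently relieve polyamine block.
2. Record from break-in, since waiting conceals washout. Mean amplitude at 10–15 minutes divided by that of the first 30 seconds should be near one.
3. Interleave spermine-free cells to check the dependence here, because other labs report mixed results.
4. For µ agonists, add field recordings with and without GABA-A blockade before ranking. Their direct enhancement is disputed, and some only disinhibit.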